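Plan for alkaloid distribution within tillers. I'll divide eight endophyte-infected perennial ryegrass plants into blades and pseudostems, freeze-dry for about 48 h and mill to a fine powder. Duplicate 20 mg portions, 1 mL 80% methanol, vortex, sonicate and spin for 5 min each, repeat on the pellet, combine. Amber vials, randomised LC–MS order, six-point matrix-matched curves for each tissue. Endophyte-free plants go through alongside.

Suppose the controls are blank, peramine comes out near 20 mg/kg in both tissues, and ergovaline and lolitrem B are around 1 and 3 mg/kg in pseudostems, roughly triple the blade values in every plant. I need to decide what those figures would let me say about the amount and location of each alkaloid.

The main difference between your samples and standards is that the native alkaloids have to leave the tissue. Standards added to blank extract correct for ion suppression but cannot reveal material left in the pellet. However, you are extracting fine, dry powder twice, each time at 50 mL per gram, so diffusion distances are short and solvent is plentiful. As a rough illustration, 70% recovery per pass gives 91% overall, and even 50% gives 75%. Lolitrem B is the most lipophilic, but 3 mg/kg is only 60 ng per portion, far below any solubility limit in 80% methanol. A modest underestimate is plausible, but a large one is unlikely. A separately analysed third extraction would check this.

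Would losses cancel between tissues? They needn't exactly, but creating a threefold difference would require blade recovery to be a third of pseudostem recovery for two chemically different compounds in every plant. That is hard to credit with similarly milled powders. Unequal ion suppression could be that large, but your separate tissue curves already address it.

You can therefore report endophyte-associated peramine at about 20 mg/kg dry weight in both tissues, with ergovaline and lolitrem B at about 1 and 3 mg/kg in pseudostems against roughly 0.3 and 1 mg/kg in blades, noting that values are uncorrected for recovery. Peramine is evenly distributed between these tissues, while the other two are about threefold more concentrated in the pseudostem. To say which part holds more of each alkaloid in total, multiply by the tissue dry masses.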